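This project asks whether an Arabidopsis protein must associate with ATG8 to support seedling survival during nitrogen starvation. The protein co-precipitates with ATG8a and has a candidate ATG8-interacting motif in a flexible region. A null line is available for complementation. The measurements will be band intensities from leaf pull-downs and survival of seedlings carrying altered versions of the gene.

**Comparisons.** We will analyze a double-alanine mutant (aromatic position 0 and position +3) beside a deletion spanning −1 through +8. Both will face all nine Arabidopsis ATG8s, the counterpart of the six-member human panel, because substitutions that eliminate one interaction may leave others to support survival.

**Classification.** Binding equals recovered protein divided by input and by recovered bait, scaled to wild type. "Binding-deficient" requires strong, repeatable losses across all wild-type partners.

**Interpretation.** Both mutants will enter complementation tests. Rescue by a partial binder will not establish ATG8 independence. The deletion design derives from a single protein, so our panel must validate it.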